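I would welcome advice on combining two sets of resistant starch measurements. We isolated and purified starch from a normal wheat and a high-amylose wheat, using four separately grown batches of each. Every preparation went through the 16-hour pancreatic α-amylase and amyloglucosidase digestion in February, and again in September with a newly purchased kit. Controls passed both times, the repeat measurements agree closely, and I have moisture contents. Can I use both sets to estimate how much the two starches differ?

What matters is that your tubes contained purified starch. A new kit can bring a new α-amylase lot, and with wheat wholemeal that can double the result despite passing controls. It can even alter ratios between flours assayed together, because they respond unequally. That behaviour appears to depend on the flour matrix, which you have removed. The evidence that purified starch escapes it is limited, but your own agreement between kits supports that reading for these preparations.

Go ahead with the ordinary analysis.

1. Convert all results to a dry-weight basis.
2. Average the February and September values for each preparation. You still have four biological replicates per wheat, because measuring a batch again does not create another one.
3. Compare the two groups with Welch's t-test, and give the difference in means with its confidence interval. For a fold difference, do this on the natural logarithms and exponentiate the difference and its limits.

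You need no correction or additional assays. Describe the findings as applying to the isolated starches, since the original flours may give different values.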